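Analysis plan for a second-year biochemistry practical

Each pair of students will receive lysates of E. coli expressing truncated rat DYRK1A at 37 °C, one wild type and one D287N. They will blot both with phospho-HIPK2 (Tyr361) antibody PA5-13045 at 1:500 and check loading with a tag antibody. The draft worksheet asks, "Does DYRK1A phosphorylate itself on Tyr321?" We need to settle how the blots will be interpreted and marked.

A hasty answer would take a band found only in wild type as proof of phospho-Tyr321. Yet this antibody also detects bacterially expressed Y321F, where that phosphate cannot exist. D287N conceals the problem by abolishing all autophosphorylation.

The model answer for two equally loaded lanes will therefore be "tyrosine autophosphorylation". Any discussion of the residue will require a third lysate, Y321F, prepared in the same way and run alongside with the same amount of kinase. Signal above D287N will be read as showing that the antibody is not site-specific. An empty lane will count for specificity only with evidence that Y321F still autophosphorylates elsewhere. Students will not subtract one band from another.

Is this sure to work? The two-lane test can be relied on to show that the kinase folded into an active form, since any tyrosine serves for that. The third lane tests the antibody, but cannot reveal how much wild-type signal comes from Tyr321, because the mutation might redirect phosphorylation. We will reword the worksheet to ask, "Does DYRK1A phosphorylate itself on tyrosine?"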